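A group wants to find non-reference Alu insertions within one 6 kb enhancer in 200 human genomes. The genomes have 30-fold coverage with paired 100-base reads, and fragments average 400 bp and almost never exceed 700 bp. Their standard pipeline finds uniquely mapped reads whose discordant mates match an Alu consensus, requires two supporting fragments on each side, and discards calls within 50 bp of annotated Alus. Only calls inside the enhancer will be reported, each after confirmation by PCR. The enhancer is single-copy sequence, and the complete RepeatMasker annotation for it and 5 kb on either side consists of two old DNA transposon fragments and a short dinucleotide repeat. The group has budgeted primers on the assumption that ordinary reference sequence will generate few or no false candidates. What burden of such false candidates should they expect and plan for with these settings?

A read anchored in the enhancer with a mate matching Alu is evidence that the two sequences lay on one library fragment. A new insertion produces such pairs, but so can an Alu already in the reference, if a mate from that copy is misplaced among its many relatives and the pair is labelled discordant. The 50 bp exclusion is weak protection against this, since a 400 bp fragment can reach an Alu from well outside the masked margin. Across a whole genome, that gap could matter considerably.

At this locus, however, the mechanism has no source. Fragments almost never exceed 700 bp, and there is no annotated Alu in the enhancer or within 5 kb of it. Even an unusually long fragment falls several times short. An Alu missed by the annotation is unlikely, because a copy similar enough for a 100-base read to match the consensus should also be readily found by RepeatMasker. Widening the mask would remove nothing here.

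The repeats that are present offer little substitute. Old DNA transposon fragments are unrelated to Alu and should not match its consensus. The dinucleotide repeat may cause local alignment errors, but it is short and does not resemble the body of an Alu. Anchors could also be misassigned from a duplicate of the region that has an Alu beside it, but single-copy sequence and the requirement for unique mapping make that improbable.

Chimeric fragments formed during library preparation can join any sequence to an Alu. Each genome contributes about 900 fragments across the enhancer, so some such pairs will probably appear among 200 genomes. They should be scattered, whereas a call needs four fragments converging on one position, two from each side. In libraries of ordinary quality, that coincidence will be rare.

The group should expect few false candidates from reference sequence, most likely none across the cohort. Confidence is high, and the planned PCR will catch an occasional library artefact. The settings and primer budget can stand as they are.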